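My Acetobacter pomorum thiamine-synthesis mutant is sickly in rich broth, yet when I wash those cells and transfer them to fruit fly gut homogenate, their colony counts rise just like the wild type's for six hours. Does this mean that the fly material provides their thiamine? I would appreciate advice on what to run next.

Briefly testing washed broth cultures can mislead, because cells keep reusable cofactor inside them. Even a mutant that is sickly in broth may hold enough for hours elsewhere.

Pre-grow both strains in defined medium with thiamine low enough to limit mutant yield without harming viability, alongside thiamine-rich controls. Repeat the assay for longer, with and without added thiamine. If the depleted mutant alone falters and thiamine restores it, reserves probably explained your result. Pursue supply from the fly only if depleted cells keep up over many generations.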